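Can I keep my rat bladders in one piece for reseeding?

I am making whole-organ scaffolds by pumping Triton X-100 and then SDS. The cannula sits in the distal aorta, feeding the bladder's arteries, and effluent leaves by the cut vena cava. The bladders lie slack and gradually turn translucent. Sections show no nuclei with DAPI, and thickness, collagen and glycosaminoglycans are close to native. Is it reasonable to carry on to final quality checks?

Yes, keep them whole and carry on.

The time to worry about an intact bladder is when detergent is pumped into its cavity through the ureters and has only the urethra for an escape. The organ then fills, loses matrix and clears DNA poorly, and the remedy is to cut away the apex.

Your cannula is in the aorta. Detergent travels through vessels in the wall and out through a vein, so you aren't inflating the cavity. The slack appearance and preserved thickness agree with that. An opening at the apex would do nothing for venous outflow and would spoil the closed shape you want.

Finish with the ordinary checks. Rinse thoroughly, dry a sample, and measure its DNA against the usual ceiling of 50 ng per milligram of dry tissue, since a blank DAPI image doesn't guarantee a pass. If it is too high, add a nuclease wash and measure again. Then expose cells to an extract of the scaffold to check for cytotoxicity, and begin reseeding if they stay healthy.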